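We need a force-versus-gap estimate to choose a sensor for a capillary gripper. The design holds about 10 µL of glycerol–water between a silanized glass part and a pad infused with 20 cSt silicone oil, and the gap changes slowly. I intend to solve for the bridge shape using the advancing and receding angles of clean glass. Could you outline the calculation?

Bridge force arises from surface tension and pressure, both acting through a shape set by the two contact lines. In your gripper, oil will cross to the glass and widen its angle range. That angle changes steadily without plateaus, and the edge barely moves, while the pad end does most of the sliding. Clean-glass limits give the wrong boundary condition, and so does treating the glass as lubricated.

Start by filming slow cycles with the real pad. Extract angle and contact radius at each end against gap, and constrain your shapes with those curves.

Then calculate the attraction on the glass as F = 2πRγ sin θ − πR²Δp. Here R and θ are its measured radius and angle, and Δp is inside minus outside pressure there, obtained from γ and the curvature. Measure the tension γ with oil present, since an oil cloak may lower it.

This route hasn't been benchmarked against dry-angle predictions. The wider range does not bring large force swings, so size the sensor from the calculated curve and confirm it with a direct force reading.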